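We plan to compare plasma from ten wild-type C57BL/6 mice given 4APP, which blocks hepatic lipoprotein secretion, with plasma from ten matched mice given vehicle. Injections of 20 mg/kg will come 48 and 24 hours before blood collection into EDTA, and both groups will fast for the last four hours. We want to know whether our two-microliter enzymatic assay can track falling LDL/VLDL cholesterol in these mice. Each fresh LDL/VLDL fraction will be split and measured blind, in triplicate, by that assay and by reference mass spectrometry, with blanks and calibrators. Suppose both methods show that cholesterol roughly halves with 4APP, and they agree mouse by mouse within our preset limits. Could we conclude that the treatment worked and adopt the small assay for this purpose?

Mice carry most of their cholesterol in HDL, so the LDL/VLDL signal starts small, and halving it could bring a two-microliter assay near its detection limit. Pipetting error also looms larger at that volume. However, a detection floor would flatten the low readings, and poor pipetting would scatter the triplicates. Agreement with mass spectrometry in each mouse, including the treated ones, would show that neither matters over your range.

The same comparison covers chemical interference. Residual 4APP, bilirubin from a stressed liver or EDTA might slightly alter the enzymatic signal, but mass spectrometry does not depend on those reactions and would not reproduce the error mouse by mouse.

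Both methods do share the fraction, so they would agree even if some HDL had been carried into it, and 4APP lowers HDL too. Take illustrative values of 60 mg/dL for HDL and 15 for LDL/VLDL. If a tenth of the HDL came along, the control fraction would read 21. Even if treatment eliminated that HDL, the reading would fall only to 15, a drop of under 30 percent. To mimic a halving, a quarter of the HDL would have to contaminate the fraction and then vanish entirely. Ordinary carryover could shift the exact percentage, but it is very unlikely to create your result.

Treated mice may also eat less, and 4APP need not stop secretion completely or act only on the liver. The shared fast limits differences from recent meals, though, and your question requires only that treatment produce a real fall for the assay to follow. A partial block or a contribution from appetite would still provide one, and ten mice per group should comfortably distinguish a halving from normal variation.

So yes, with those results you could confidently conclude that 4APP lowered LDL/VLDL cholesterol and that the small assay tracks the fall in these mice. Go ahead as planned, and adopt it for this purpose.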